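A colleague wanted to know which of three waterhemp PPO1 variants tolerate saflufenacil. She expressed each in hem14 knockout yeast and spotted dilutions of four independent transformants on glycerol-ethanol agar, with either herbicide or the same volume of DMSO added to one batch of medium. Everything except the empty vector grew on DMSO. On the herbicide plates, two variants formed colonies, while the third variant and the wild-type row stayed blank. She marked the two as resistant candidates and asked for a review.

Read the wild-type row first, because it determines what growth elsewhere on the plate means. Hers is blank with saflufenacil and healthy with solvent, so the treatment stops a susceptible strain and her reading stands.

These plates mislead when the herbicide fails to act in yeast. Cells can need hundreds of times the enzyme IC50, and saflufenacil acts more weakly at pH 6 than at pH 3. A mild treatment can therefore let every complemented strain grow, in which case pH and dose must be adjusted before anyone is called resistant. Her wild type rules this out, and there is no reason to reformulate the medium.

She should finish the scoring as usual. For each transformant, she records the last dilution that grows with herbicide and compares it with the last that grows with DMSO. She then checks that the four transformants agree and reports the dose and pH used. The two survivors can go forward as resistant in yeast, although the plate dose does not tell her what field rate a plant would survive.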